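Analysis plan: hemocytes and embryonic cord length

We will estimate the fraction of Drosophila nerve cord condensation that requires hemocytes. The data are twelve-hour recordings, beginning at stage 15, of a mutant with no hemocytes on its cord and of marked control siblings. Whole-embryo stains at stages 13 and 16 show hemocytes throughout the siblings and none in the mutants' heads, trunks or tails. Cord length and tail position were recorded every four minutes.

A cord without hemocytes can give a misleading estimate when the cells are stranded elsewhere. With dominant-negative Rac, for example, they persist in the head and continue laying down collagen IV. The accompanying gut herniation, cord distortion and extra loss of shortening exaggerate the requirement for the cells.

Our stains show that the mutants lack hemocytes everywhere, both before and during condensation. There is no anterior population to overload the head, so we will use the ordinary comparison of mutants with siblings, without further genotypes or adjustment.

For each embryo, we will compute S = (initial length − final length)/initial length. The primary estimate will be 1 − mean S(mutant)/mean S(sibling), with a confidence interval obtained by resampling embryos. Tail tracks will be compared at matched ages over the roughly three-hour rapid phase and nine-hour slow phase.

As routine quality control, we will report the frequency of herniation, kinking and severing, and summarize any affected embryos separately. The result will describe the total hemocyte contribution, which includes both matrix supply and corpse removal.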